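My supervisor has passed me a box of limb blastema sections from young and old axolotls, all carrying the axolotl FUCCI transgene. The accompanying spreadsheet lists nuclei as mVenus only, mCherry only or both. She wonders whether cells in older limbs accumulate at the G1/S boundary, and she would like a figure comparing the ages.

A quick plot of double-positives could mistake cells lingering before division for cells waiting to replicate. Both probes glow at G1/S, and both glow again through G2/M. I need new animals given EdU up to fixation, long enough to cover G2 and mitosis without labeled daughters reaching G1/S. Double-positives lacking EdU have not started copying DNA and go under G1/S, while those containing it go under G2/M. Evidence from other groups is mixed, and the split in limb is unknown, so I will inspect mitoses at both ages for both colors and EdU.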